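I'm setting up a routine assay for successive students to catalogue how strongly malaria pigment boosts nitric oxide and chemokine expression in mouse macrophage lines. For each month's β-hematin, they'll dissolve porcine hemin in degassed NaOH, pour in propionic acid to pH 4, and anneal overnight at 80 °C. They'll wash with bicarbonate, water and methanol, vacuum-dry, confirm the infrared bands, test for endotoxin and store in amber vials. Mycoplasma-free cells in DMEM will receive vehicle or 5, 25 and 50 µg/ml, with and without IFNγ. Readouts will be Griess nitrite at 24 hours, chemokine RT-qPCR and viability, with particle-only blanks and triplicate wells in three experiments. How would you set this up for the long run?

For a catalogue built by successive students, I first ask whether the same nominal dose will mean the same stimulus each month. Endotoxin and mycoplasma could both distort macrophage responses, but you test for them. Pigment can absorb light in the Griess assay, which the particle-only blanks address, and viability measurements should reveal toxicity. DMEM is suitable for measuring nitrite, while the bicarbonate washes should remove most unreacted heme.

The crystallisation step concerns me more. Pouring acid into alkaline hemin creates local differences in pH and supersaturation that depend on pouring speed and mixing. These affect precipitation and nucleation, so different students can reach pH 4 and still obtain different crystal sizes and aggregates. Overnight annealing promotes conversion, but need not erase those differences. The infrared bands confirm the iron-carboxylate linkage without establishing particle size.

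That matters because macrophages respond to the particles they contact and ingest. For similar shapes, halving the crystal dimensions gives roughly twice the surface area and eight times the particle count at the same mass, and also changes settling and uptake. Two batches could pass every listed check yet differ in potency. Repeats within one month would agree, and a batch effect could then be recorded as a difference between cell lines tested in different months.

I would keep the assay and make two changes. First, replace monthly poured preparations with one large, pooled lot, made by adding acid dropwise at a fixed rate with fixed stirring, and stored as dry, single-use aliquots. Second, accept a replacement lot only when it matches retained reference material in crystal size by electron microscopy and in a side-by-side dose response on one cell line. I cannot say how large the drift would otherwise be, but I am fairly confident that particle variation is the main uncontrolled risk to long-term comparisons.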